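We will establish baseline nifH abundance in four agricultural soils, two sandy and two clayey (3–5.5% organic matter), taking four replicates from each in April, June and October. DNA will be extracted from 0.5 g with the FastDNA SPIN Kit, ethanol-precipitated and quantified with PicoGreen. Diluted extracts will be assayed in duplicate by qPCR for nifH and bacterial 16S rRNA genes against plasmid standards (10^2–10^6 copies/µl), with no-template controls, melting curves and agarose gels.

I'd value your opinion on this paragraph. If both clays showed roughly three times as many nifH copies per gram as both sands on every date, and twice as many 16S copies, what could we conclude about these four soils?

You could conclude that these two clays consistently hold more nifH copies per gram than these two sands, mostly because they hold more bacteria, with a modest additional enrichment of about 1.5-fold in nifH relative to 16S.

Agreement between both soils of each type on all three dates, with four replicates each, makes sampling noise an unlikely explanation. A threefold difference is about 1.6 cycles, well beyond normal scatter between duplicates.

Co-extracted humic compounds can suppress PCR, but to create this pattern they would have to suppress both sands more than both clays on every date, even after kit purification and dilution. Clays generally retain more humic material and also bind DNA during extraction, so any bias would more likely understate their lead.

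The twofold 16S difference accounts for the larger part of the nifH difference, and the remaining 1.5-fold is best reported with a confidence interval from the per-sample ratios. Together, the results give you a sound baseline showing greater genetic potential for nitrogen fixation in these two clay soils from April to October.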